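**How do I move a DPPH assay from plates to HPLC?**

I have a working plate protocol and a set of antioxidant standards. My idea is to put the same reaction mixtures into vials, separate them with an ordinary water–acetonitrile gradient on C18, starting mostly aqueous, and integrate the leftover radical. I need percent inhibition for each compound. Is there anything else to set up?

Find out first how much DPPH your gradient requires by injecting the reagent alone at rising concentrations. A mostly aqueous separation turns some radical into reduced DPPH-H. The 50–200 µM used in plates will probably be lost, and even 1 mM can vanish, leaving no control peak to divide by.

1. Leave acid out of the eluents, since it can create extra peaks and spoil the separation of the two forms.
2. Make 0.5, 1, 1.5, 2, 2.5 and 3 mM DPPH in methanol. Run each with exactly the gradient and injection volume your samples will get.
3. Measure the radical at 517 nm and DPPH-H at 330 nm. The latter comes out earlier and has no 517 nm band.
4. Plot radical area over DPPH-H area against concentration. Pick a concentration beyond where the curve goes flat, provided the detector is not saturated. Try 2.5 mM, but trust your plot, because that suggestion rests on a single column.
5. Raise the antioxidant too. Mixing five volumes of 3 mM DPPH with one of 3 mM standard gives 2.5 mM and 0.5 mM. Use solvent in place of standard for the control, and allow 50 minutes. Strong scavengers will take most of the radical, so dilute them for dose–response curves.
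6. At 517 nm, percent inhibition is 100 × (control area − sample area)/control area.

To validate this, mix in something inactive, such as flavone, and confirm that neither its peak nor the radical's changes. Also see where your calibration line reaches zero area, since a good R² can conceal loss. A fixed loss L at concentration C inflates inhibition by C/(C − L), roughly 1.1-fold even at 2.5 mM. For absolute figures, convert areas to concentrations within the calibrated range.

If you can, confirm your answers with a less aqueous start. Redo the series whenever the column, gradient or injection volume changes.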